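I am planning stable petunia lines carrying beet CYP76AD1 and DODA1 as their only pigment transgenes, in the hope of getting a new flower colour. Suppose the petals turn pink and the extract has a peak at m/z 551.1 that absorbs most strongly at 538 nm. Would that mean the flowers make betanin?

Those readings are commonly taken to mean betanin, yet they fit its isomer gomphrenin I equally well. In Nicotiana benthamiana leaves transiently expressing your two genes without an added glucosyltransferase, the scant betacyanin is mainly gomphrenin I, while adding Db5GT gives betanin. Stable petunias may behave differently, so treat this as a risk to check. Run petal extract beside betanin and gomphrenin I standards on an RP18 column that resolves them. Report "a betacyanin" until then, and assign the name by retention time.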